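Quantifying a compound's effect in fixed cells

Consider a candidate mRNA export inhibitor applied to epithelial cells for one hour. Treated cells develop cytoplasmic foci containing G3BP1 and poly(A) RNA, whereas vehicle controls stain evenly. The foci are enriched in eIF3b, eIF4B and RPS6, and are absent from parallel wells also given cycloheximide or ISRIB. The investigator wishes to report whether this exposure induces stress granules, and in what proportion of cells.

Most people would count positive cells in treated and vehicle wells, and here that is appropriate. Such counts mislead when identity rests only on G3BP1, TIA1 or poly(A), which also label other assemblies. Madrasin puncta, for example, lack eIF3b, eIF4B and RPS6 and resist cycloheximide and ISRIB. The present foci contain all three proteins and respond to both drugs, as canonical granules do. Use a constant threshold, divide positive cells by all cells scored, and compare across independent experiments. Report the result as stress granule induction at this dose and time.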